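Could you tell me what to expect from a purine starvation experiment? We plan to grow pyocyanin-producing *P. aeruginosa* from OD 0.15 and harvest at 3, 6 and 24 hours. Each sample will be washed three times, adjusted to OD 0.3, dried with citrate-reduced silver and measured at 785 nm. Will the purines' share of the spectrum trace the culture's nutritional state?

Most people would worry about rising cell numbers, but your density adjustment takes care of that.

I would look instead at a preparation that injures the cells after their last wash. Injured cells can spill whatever they hold, so a compound thought of as extracellular may turn up in a well-rinsed sample.

Your drying step could do this with pyocyanin. The purines' share would then dip mid-course, and you might credit nutrition for what is really another molecule taking over the spectrum.

Be ready for that at 6 hours. In one laboratory strain, pyocyanin dominates then, apparently released by drying, although it hardly registers at 3 hours or at 24, when the broth is blue-green. Isolates differ, so run pigment and nucleobase standards on your own colloid. Compare whole patterns, looking especially near 1350, 1560 and 1600 cm⁻¹, and don't use any pigment-dominated harvest as a measure of purines.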